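A screen that demands the usual signs of success will overlook whatever succeeds without them.

In drug research, a site tagged by a light-reactive copy of a drug is commonly believed only if the original drug can crowd the copy out. Real sites for weak, oily drugs sometimes stay tagged anyway, perhaps because the pocket holds both molecules.

In vaccine design, antigens joined to self-assembling peptides may be advanced only if light scattering reveals particles. An apparently unassembled one can nevertheless immunize very well, for reasons still unproven. Each time, a stand-in has vetoed a candidate before the decisive experiment.

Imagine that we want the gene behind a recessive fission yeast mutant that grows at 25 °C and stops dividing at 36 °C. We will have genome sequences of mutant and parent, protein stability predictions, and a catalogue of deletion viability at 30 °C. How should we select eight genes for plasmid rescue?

Here too, indirect signs will decide who gets tested. Requiring a destabilizing substitution resembles requiring competition, and requiring a lethal deletion resembles requiring particles. Both assume that heat breaks an indispensable protein, so a gene that becomes necessary only above 30 °C would be lost. Unlike an ambiguous binding site, though, this alternative has a simple direct test.

Mammalian cells can be temperature-sensitive through total loss of a gene they do not need at 37 °C, and the equivalent is worth suspecting in this mutant. Keep stops, frameshifts and splice-site changes, and do not count a viable deletion against a gene. Examine DNA, tubulin and actin at both temperatures, then fill the eight places with fragile-protein and missing-protein candidates that match the defect. If a dispensable gene rescues, delete it in the parent at 25 °C. Failure at 36 °C, reversed by restoring the gene, would show that heat creates the need.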